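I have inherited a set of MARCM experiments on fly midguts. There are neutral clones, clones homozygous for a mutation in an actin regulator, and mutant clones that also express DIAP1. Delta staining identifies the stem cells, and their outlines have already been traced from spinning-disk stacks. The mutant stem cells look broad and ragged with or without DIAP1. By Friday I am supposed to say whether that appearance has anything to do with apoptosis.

These outlines come from cells that lost GAL80 through recombination, which switched on every UAS transgene they carry. My third group therefore shows the effects of both the mutation and DIAP1. DIAP1 can make intestinal stem cells bigger, and bigger cells have more convoluted edges even without a mutation. Broad, ragged cells might appear even if the mutant defect were fully rescued.

I need neutral clones expressing DIAP1, induced and dissected on the same schedule as fresh sets of the others. The evidence for enlargement is limited and comes from knockdown work, so these will also show whether it occurs in clones.

If mutant DIAP1 cells exceed neutral DIAP1 cells in area, I have support for enlargement independent of apoptosis. A tie settles nothing.

For raggedness, I will plot 4π × area/perimeter² against area. If they are related, I will compare similarly sized cells, taking one median per gut and checking aspect ratio for elongation. Mutant cells that stay equally deformed with DIAP1, and more deformed than neutral DIAP1 cells, would argue against apoptosis as the main cause.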